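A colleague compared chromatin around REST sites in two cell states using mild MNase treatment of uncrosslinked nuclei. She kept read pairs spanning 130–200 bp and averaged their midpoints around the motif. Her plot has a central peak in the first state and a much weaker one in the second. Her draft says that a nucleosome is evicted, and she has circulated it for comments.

Replot the flanks with 162–188 bp fragments, leaving out the 147 bp class, and show 122–137 bp fragments on their own. REST-bound sites can produce that shorter size, so the current filter may be presenting bound factor as the evicted nucleosome. Mild digestion leaves many real nucleosomes with enough linker to reach the longer window.

Evidence across groups is inconsistent, so inspect fragment length against distance from the motif before fixing the limits. Claiming either eviction or REST departure requires REST ChIP in both states and H3 ChIP after mild and stronger digestion.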